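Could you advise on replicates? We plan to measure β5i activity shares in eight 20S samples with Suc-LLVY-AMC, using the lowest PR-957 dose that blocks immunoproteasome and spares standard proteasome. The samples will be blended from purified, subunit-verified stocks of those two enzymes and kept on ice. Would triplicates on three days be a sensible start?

Yes, provided the error is random, since replication cannot repair a dose that misses part of its target. Neurons can look indifferent to a guidance protein merely because its concentration was chosen for a more responsive population. In tissue, your dose could similarly leave β1–β2–β5i proteasomes partly active, as they need more PR-957, and their activity would be counted as β5.

That requires a less sensitive subtype to be present. All the β5i in your blends belongs to the very enzyme used for calibration, so keep your dose. Run treated and vehicle triplicates together each day, calculate 1 − treated rate/vehicle rate, and report the mean and spread of the three daily values.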